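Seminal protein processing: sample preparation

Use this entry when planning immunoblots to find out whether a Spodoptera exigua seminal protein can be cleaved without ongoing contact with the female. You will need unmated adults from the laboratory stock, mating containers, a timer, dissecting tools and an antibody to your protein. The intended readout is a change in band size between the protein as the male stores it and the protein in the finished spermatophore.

Spermatophore blots usually come from females dissected after mating. Those samples have developed against female tissue, so they can't show whether cleavage would proceed without her. Prepare yours as follows.

1. Start extra pairs, because the success rate of this collection isn't established.
2. Gently separate the female five minutes after coupling starts. This timing works in our species and ends her contact with the sample.
3. Keep the male alive and watch him. He will complete the spermatophore outside her, so do not harvest at separation.
4. Collect it when finished. It is then suitable for immunoblotting.
5. Include virgin male accessory glands as the untransferred reference. PBP4 is cleaved even in external spermatophores, likely by a male enzyme, so they can't be assumed to hold intact protein.
6. To check whether collection method matters, add naturally completed spermatophores. Freeze both finished types equally long after coupling began and extract them alike, since cleavage increases with time.
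7. If the external sample shows cleavage relative to the glands, conclude that the female need not stay for it to occur.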